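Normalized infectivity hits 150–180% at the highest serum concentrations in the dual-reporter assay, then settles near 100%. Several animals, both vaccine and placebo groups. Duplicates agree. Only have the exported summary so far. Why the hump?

My best bet is that the control reporter is falling at high serum concentrations. If your software divides target signal by control signal, a control reduced to 60% with an unchanged target gives 167%. Seeing it in placebo animals points to a general serum effect, and agreeing duplicates make random pipetting error unlikely.

Export the raw counts and plot each channel separately against dilution, as a percentage of its own virus-only wells.

- If the control falls more than the target, serum is probably inhibiting the control particles or their reporter. Complement is a common culprit with VSV-G, so heat sera at 56°C for 30 minutes if you haven't. Ferret sera can inhibit VSV-G nonspecifically even after heating, so if that is your combination, try a control bearing RdPro, a modified RD114 envelope, and check that it stays flat. Check cell health, and replace the medium before reading if the reporters are intracellular.
- If the target rises while the control holds, serum is probably helping entry or expression. Keep total serum constant across dilutions using normal serum from the same species.
- If serum without particles gives signal, you have background in that channel. Wash before lysis or subtract matched blanks.

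On the next plate, run two affected sera from each group, heated and unheated, with serum-only wells. If the hump persists, start above the affected dilutions or, if only the control is inhibited, normalize the target to its own virus-only wells, applying the same rule to both groups. Hold off reporting weak titers until you've seen both channels, because an inflated ratio can hide real neutralization.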